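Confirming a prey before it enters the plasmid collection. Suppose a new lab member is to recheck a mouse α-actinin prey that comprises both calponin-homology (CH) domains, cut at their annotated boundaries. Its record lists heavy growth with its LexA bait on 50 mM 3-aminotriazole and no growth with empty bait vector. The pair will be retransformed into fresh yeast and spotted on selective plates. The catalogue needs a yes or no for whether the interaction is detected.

Use the prey as it stands. Extra cuts matter when a domain-boundary prey gives little or no signal, or when a binding site is being mapped. For example, βII-spectrin lacking CH1 responds weakly to paralemmin-1 until the first helix of CH2 is also removed. This α-actinin prey already gives a strong, specific signal, and the catalogue asks only for detection, so trimming it could not improve the answer.

1. Sequence the insert and its junction, to make sure that the stored plasmid matches the record.
2. Transform the prey with the bait and, separately, with empty bait vector. The second pairing shows whether growth depends on the bait protein.
3. Select for both plasmids and pick several colonies, so that one odd transformant cannot decide the result.
4. Spot equal amounts on the recorded selective medium and on medium containing histidine. The latter shows that each spot received living cells.
5. When selective growth appears with the bait alone and the empty-vector control stays blank, enter "yes" and bank the prey with its present boundaries.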